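**Interpreting interface mutants**

A cell biologist would naturally assume that mutating a lipid-binding domain tests the need for lipids. Yet the standard double mutation that keeps the scaffold TKS5 off endosomes also breaks its association with a membrane protein. Removing lipid binding alone has little effect.

Likewise, mutating a membrane protease's catalytic aspartates can stop it from stabilizing a partner, apparently implicating cleavage. Those residues also help it to hold and protect that partner. In both cases, two functions disappear and one is blamed.

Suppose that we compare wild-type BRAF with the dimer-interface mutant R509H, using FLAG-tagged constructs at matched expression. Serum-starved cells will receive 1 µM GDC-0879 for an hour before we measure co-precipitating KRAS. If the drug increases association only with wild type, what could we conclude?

Dimerization is the intended casualty here, like lipid binding or cleavage above. The second casualty is the grip on the drug. R509H binds type I inhibitors, including GDC-0879, about four- to sevenfold more weakly, although type II binding is spared. A flat response might reflect emptier pockets, so the dimer requirement would remain unresolved. For each compound:

1. Measure tracer displacement on both purified kinase domains, determining the tracer's Kd for each.
2. Calculate Ki = IC50 / (1 + [tracer]/tracer Kd).
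3. Extend cellular doses where binding is weaker, measuring dimerization throughout.
4. Infer dependence from a lost response only when binding survives and dimers do not.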